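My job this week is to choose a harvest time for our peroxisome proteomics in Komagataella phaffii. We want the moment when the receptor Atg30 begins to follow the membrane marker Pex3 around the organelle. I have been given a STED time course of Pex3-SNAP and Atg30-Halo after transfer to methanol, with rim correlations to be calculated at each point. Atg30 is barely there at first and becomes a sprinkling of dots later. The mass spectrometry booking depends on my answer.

If r climbs, I might just be timing when Atg30 becomes detectable. Sparse STED dots show its whereabouts, but their profile is mostly chance, which suppresses correlation most at early times.

Before booking, I need Pex3 in STED with Halo, the better-labelling tag, and Atg30-GFP in confocal mode for more signal per spot. I will correlate along the Pex3 contour, match organelle sizes, and read r beside brightness, accepting confocal resolution. GFP's edge rests on observed signal quality, so I will pilot the earliest sample. A dim zero cannot date the onset.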